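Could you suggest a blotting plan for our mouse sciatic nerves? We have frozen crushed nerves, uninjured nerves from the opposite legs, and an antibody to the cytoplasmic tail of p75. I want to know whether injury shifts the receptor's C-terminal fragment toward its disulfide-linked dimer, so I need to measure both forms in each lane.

A quick reductant-free blot could overstate dimerization, because this fragment can smear and lose monomer signal, probably by aggregating. Homogenize cold with protease inhibitors and 10 mM iodoacetamide, then use SDS sample buffer with 1% β-mercaptoethanol instead of the usual 5%. The transmembrane disulfide tolerates enough reductant to clear the smear. Heat and time all samples alike, and interpret ratios comparatively.

That dose reflects one laboratory's experience, so first try one nerve extract at 0%, 1% and 5% in separated lanes. Use less if the dimer disappears and slightly more if haze remains.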